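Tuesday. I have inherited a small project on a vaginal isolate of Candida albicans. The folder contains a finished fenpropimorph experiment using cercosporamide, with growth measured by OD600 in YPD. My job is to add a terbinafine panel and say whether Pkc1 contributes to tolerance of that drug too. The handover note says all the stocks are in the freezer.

What would a flat result mean if I simply copied the old protocol? It would mean very little. Cercosporamide can fail with terbinafine even where Pkc1 matters, and it is reported to rescue hypersensitive mutants from the drug. Fenpropimorph acts on the same sterol pathway, but I cannot borrow its compatibility. I need staurosporine.

I'll first double it stepwise from about 5 to 1,000 ng/mL and keep the highest dose allowing about 90% growth. Then I'll run paired terbinafine gradients, reaching down to mildly inhibitory levels, for 48 hours at 30°C. After blanking, I'll scale each gradient to its own terbinafine-free wells and compare where growth first falls to 20% or less.

The evidence against cercosporamide is slim and the mechanism unsettled, so I should watch for interference myself. Extra growth with an inhibitor at suppressive terbinafine doses would reveal it, as would rescue of a hypersensitive strain. Enhancement of micafungin would tell me only that my stock works.

If staurosporine sensitizes the isolate, I'll write "supports Pkc1 involvement". It inhibits too many kinases for me to claim more without genetics.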